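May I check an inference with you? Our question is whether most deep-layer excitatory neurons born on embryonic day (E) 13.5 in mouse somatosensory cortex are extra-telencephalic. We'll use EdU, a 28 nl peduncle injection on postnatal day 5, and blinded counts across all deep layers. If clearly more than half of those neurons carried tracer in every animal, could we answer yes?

A small injection is standing in for an entire pathway here, and partial sampling leaves real members uncounted. That does damage when the conclusion needs the unlabeled cells to be something else. For example, these injections mainly reach E13.5 neurons and miss the non-callosal E12.5 cohort, so calling the leftovers intra-telencephalic can reverse birth order. That question requires saturating the corpus callosum before pruning, to identify intra-telencephalic cells positively.

Yours requires only a minimum. You may well miss some extra-telencephalic neurons, but each is already in your denominator, and finding it could only raise the fraction. A majority would remain a majority. So yes, that result would support your claim. Keep the injection as planned, divide traced E13.5 neurons by all the E13.5 excitatory neurons counted, and state that at least this proportion is extra-telencephalic.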